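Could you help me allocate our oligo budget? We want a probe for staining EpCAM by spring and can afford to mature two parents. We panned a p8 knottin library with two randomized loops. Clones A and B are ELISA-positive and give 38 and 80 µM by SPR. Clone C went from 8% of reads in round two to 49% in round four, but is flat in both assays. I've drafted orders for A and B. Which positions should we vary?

Repeated selection of multivalent phage can enrich interactions too weak for ELISA or SPR to see. C may therefore bind, and since initial Kd need not predict room for improvement, it could yield your best probe. Give it B's slot provisionally. Evidence for this choice is limited, and C might simply grow quickly, so order in stages.

First, titrate C phage to seek a usable signal and add peptide A as a competitor. Inhibition points to a shared site, while no inhibition leaves other sites possible.

Next, buy oligos placing one NNK codon at each non-cysteine position of C, across all loops. Pool the variants and pan for two rounds, sequencing before and after. Preferences in untouched loops suggest extra contacts. If a parallel selection without EpCAM gives the same recovery and preferences, return to B.

Spend most of C's budget on fully randomizing each untouched loop in its own library, with the two selected loops fixed. Use p8, since weak binders need its avidity. Then move about ten improved clones to p3, refine those exceeding twice ELISA background, and choose your probe after SPR on several folded synthetic descendants.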